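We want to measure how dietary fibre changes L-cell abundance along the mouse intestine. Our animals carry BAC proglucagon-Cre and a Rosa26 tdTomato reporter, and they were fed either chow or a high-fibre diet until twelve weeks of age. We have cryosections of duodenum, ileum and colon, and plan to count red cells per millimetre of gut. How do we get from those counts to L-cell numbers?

A cell turns red when Cre removes a stop cassette in that cell or any ancestor. The mark is permanent, so it records history rather than present hormone production.

With this driver, that history includes proglucagon-negative mesenchymal cells in villus cores. They appear after birth, form clusters before weaning and are present in adults. The red count is therefore

R = L + E + S,

where L is red GLP-1-positive cells, E is other red epithelial cells and S is red stromal cells. Treating R as L would turn any change in S into an apparent dietary effect on L cells. Each term needs measuring.

1. Use the twelve-week tissue, including proximal duodenum. In newborns, S would appear to be zero.
2. Stain for GLP-1, vimentin and α-smooth muscle actin (αSMA). Some labelled stromal cells show vimentin and others αSMA, while endocrine, neuronal and leukocyte markers leave them unidentified.
3. Score the lamina propria as thoroughly as the epithelium. This matters most, because otherwise S is never measured. Search many villi for clustered spindle cells and lacteal-like strands.
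4. Assign cells by position, shape and hormone together in confocal stacks. Roughly one in eight upper small-intestinal L cells also expresses vimentin.
5. For each mouse and region, calculate coverage as L divided by all GLP-1-positive cells, and specificity as L/R. Record the fraction of villi with labelled cores.

It follows that total GLP-1-positive cells equal R × specificity / coverage. The stromal share is poorly quantified, so measure both ratios under each diet, or simply compare epithelial GLP-1 counts directly.

The same reasoning applies if you later delete a fibre-sensing pathway with this driver. Stromal cells may lose the gene too and could cause the phenotype, so test expression and recombination in separated epithelial and stromal fractions.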